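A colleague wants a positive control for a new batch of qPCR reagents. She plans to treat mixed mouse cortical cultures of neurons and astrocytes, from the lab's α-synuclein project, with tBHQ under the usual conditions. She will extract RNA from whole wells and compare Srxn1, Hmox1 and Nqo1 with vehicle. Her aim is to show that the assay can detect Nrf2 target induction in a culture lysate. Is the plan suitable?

**Review.** There is a setting in which tBHQ misleads, namely when it is used to ask whether Nrf2 inside mouse cortical neurons can lower α-synuclein. Those neurons repress Nrf2, and even after trichostatin A relieves the repression, 10 µM tBHQ does not detectably lower the over-expressed protein. That question calls for trichostatin A followed by CDDO-TFEA, with target induction checked in cultures free of astrocytes.

Her wells contain astrocytes, however, and she only needs induced transcripts in a lysate. Astrocytes give a clear Nrf2-dependent response to tBHQ without any pretreatment. The reagents are tested equally well whichever cell type made the RNA, so the ordinary procedure is the right one.

1. Assign sister wells from the same plating to tBHQ or matched vehicle, so that both groups have a similar mixture of cells.
2. Treat at the lab's usual concentration and for its usual time. Look over the wells before harvest, as with any drug treatment.
3. Extract RNA from all wells in the same way, check its quality, and reverse-transcribe equal amounts.
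4. Amplify the three targets and a stable reference gene. Include reactions without template and without reverse transcriptase, and check primer efficiency and product specificity.
5. Subtract the reference Ct from each target Ct to obtain ΔCt. Subtract the vehicle ΔCt from the treated ΔCt to obtain ΔΔCt. With efficiencies close to 100%, the fold change is 2^(−ΔΔCt).
6. Accept the reagents if the targets rise reproducibly and the negative controls are clean. Record the result as induction in mixed culture, since it does not show that the neurons responded.

Adding a de-repression step or buying another activator would bring extra work without improving this reagent check. She should go ahead with tBHQ as planned.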